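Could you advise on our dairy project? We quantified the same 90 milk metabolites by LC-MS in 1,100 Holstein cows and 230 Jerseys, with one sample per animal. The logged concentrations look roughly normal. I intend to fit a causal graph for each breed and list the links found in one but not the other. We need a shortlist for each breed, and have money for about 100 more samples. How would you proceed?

Weak links common to both breeds will often surface only in the larger Holstein set, so two single graphs will mislead you. Build each shortlist with its own resampling scheme, refitting repeatedly and recording f, the fraction of fits containing each edge.

1. Bootstrap the Jerseys, drawing 230 with replacement.
2. For Holstein-only links, bootstrap all 1,100 and rank by f(Holstein, bootstrap) − f(Jersey). Resist cutting to 230 here, because that usually removes more real signal than bias.
3. For Jersey-only links, repeatedly draw 230 Holsteins without replacement and rank by f(Jersey) − f(Holstein, subsample). This tends to shrink the subtracted term while preserving Jersey power, and usually ties or improves AUROC.

Since shortlists depend on precision, also try full-size bootstrapping in step 3. Simulate plausible network pairs at your sample sizes, and compare AUROC and precision-recall area in each direction, with and without orientation. Pick the algorithm and an F1-maximizing cutoff there. The scores are heuristic, and some weak shared links may still look Holstein-only.

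Spend the remaining money on Jerseys, since the smaller group limits the comparison.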